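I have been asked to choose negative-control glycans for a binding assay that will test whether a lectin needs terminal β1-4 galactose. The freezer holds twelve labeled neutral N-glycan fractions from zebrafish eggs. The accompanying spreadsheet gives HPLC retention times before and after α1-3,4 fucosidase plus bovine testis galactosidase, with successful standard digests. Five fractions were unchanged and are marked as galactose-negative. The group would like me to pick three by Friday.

My controls must truly lack the residue, and this spreadsheet cannot tell me that. Egg glycans from zebrafish may end in Galβ1-4Gal, which the bovine enzyme leaves intact and which also keeps fucosidase off the antenna. The standards only vouch for ordinary antennae. If I chose a capped fraction and the lectin bound it, we could wrongly conclude that binding needs no galactose.

I will relabel all five "resistant, unresolved" and get LC-MS compositions for every peak. Any hexose beyond three core mannoses and one galactose per antenna needs explaining, whether as a cap, extra mannose, or different branching. I will check suspects by MS/MS for Hex2HexNAc1dHex1, which suggests a cap without proving linkage.

For further digests, I need a β1-4-specific enzyme shown to cut a known Galβ1-4Gal glycan. I would use it before and after fucosidase, alongside inactive-enzyme and Lewis x controls.

I will accept a fraction only if composition, structure, or those validated digests exclude terminal β1-4 galactose from every peak. If too few qualify by Friday, I will order defined galactose-free glycans.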